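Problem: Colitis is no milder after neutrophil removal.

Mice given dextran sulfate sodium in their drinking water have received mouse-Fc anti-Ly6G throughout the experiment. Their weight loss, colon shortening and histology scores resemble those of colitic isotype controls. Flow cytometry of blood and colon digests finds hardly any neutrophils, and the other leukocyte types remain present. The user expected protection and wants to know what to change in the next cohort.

Raising the dose is the usual first move, but the neutrophils are already gone. Look instead for surplus monocytes, which this antibody format can induce and which might maintain colitis. The supporting evidence is thin and largely from skin, so measure them yourself.

Use counting beads to compare monocytes per microliter of blood and per colon against colitic controls, avoiding percentages. If either count is elevated, run rat 1A8 with its own isotype next. It removes neutrophils less thoroughly, so interpret disease scores only after confirming that colonic neutrophils fell substantially and monocytes held level.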